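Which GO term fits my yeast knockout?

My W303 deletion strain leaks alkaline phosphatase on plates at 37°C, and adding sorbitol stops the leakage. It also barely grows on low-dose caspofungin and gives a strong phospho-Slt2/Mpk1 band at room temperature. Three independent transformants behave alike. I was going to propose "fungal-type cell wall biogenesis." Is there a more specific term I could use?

Hold off on that term. You would see the same things if glycerol buildup were pushing excess pressure against a reinforced wall, and independent transformants would reproduce either cause. For now you can claim constitutive wall stress.

The causal test is to knock out both GPD1 and GPD2 in your strain, as a single knockout can mislead you by failing to rescue. See whether the leakage, drug sensitivity and Mpk1 signal subside. Homozygous diploids help because they lyse more clearly and pick up suppressors less readily.

Meanwhile, compare intracellular glycerol per OD in unstressed mutant, wild-type and fps1Δ cells, the last being your high control. Also wash log-phase mutant and wild-type cells into water at roughly 0.7 A600 and follow the relative absorbance drop in 150 µg/ml Zymolyase 20T. Run tubes without enzyme too, since water is itself a shock.

Keep your term if you get quick digestion, normal glycerol and no rescue. The opposite on all three favors glycerol homeostasis. Evidence for that alternative comes from one background, so its frequency is unknown and you need to check yours.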